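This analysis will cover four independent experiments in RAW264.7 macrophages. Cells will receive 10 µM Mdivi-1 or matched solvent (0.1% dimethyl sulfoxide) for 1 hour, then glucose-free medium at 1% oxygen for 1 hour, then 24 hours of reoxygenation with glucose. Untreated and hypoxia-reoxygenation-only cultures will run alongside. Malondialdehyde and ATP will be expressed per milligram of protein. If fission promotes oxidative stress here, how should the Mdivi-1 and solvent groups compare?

The Mdivi-1 group should have less malondialdehyde and more ATP per milligram of protein than the solvent group. Both values should move towards those of untreated cells, although probably not all the way.

Oxygen and glucose deprivation followed by reoxygenation favours Drp1-dependent fission. If that fragmentation increases oxidant production and impairs respiration, restraining it should reduce lipid peroxidation and preserve ATP. We will first confirm that hypoxia-reoxygenation alone raises malondialdehyde and lowers ATP relative to untreated cultures. The solvent group should resemble those injured cultures, since 0.1% dimethyl sulfoxide is ordinarily well tolerated.

Could Mdivi-1 distort the comparison by killing cells? It would have to cause substantial death, which is unlikely after one hour at 10 µM, a brief exposure at the low end of the usual working range. Expressing both measurements per milligram of protein also accounts for modest differences in cell number. Moreover, dying cells lose ATP and tend to accumulate oxidised lipids, so toxicity would work against the predicted pattern and could not readily imitate it.

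We will therefore compare Mdivi-1 directly with solvent, pairing the values within each experiment and treating the four experiments as the replicates. A consistent fall in malondialdehyde together with a rise in ATP will be read as protection by Mdivi-1, in keeping with fission contributing to oxidative stress and energy loss in these macrophages.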